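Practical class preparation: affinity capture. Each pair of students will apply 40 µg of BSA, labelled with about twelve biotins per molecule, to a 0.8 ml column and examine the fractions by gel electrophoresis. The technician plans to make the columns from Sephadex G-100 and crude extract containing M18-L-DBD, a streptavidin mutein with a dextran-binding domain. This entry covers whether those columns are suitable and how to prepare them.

These columns are suitable. The fusion's sparse ligand becomes a problem when a load approaches what a fixed bed can hold. In that case, amine-coupled M18 Affi-Gel 15 offers about twice the capacity for heavily biotinylated BSA. The class load is far too small for that to matter.

1. Compare load with capacity, since this decides whether a denser resin is needed. A 0.8 ml bed at about 0.5 mg/ml holds roughly 400 µg, ten times each pair's sample.
2. Saturate the Sephadex with clarified extract. This purifies and anchors the fusion together, saving a separate purification and coupling.
3. Wash away unbound extract proteins, so that they do not clutter the students' gels.
4. Issue the heavily labelled BSA specified, because the capacity figure applies to that target.
5. Have students collect the flow-through, washes and eluate, so that they can see binding and recovery separately.

Extra capacity would go unused, so prepare one fusion column per pair as planned.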